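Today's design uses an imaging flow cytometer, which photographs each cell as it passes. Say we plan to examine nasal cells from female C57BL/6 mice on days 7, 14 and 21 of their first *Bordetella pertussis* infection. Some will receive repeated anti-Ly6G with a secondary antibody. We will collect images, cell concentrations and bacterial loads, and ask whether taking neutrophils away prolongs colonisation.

Pictures will not rescue you if you put every neutrophil into one bin. In these mice, the antibodies hold down nasal Siglec-F+ neutrophils, but their effect on Siglec-F− neutrophils is more erratic. The explanation is still open. Your total can fall convincingly while one kind lingers, whatever machine does the counting. Results are not uniform between labs, so test this in your own hands.

Give Siglec-F a channel of its own. Mark blood cells with intravenous anti-CD45 shortly before euthanasia, and gate them out. After surface staining, fix and permeabilise before adding your Ly6G stain, since the antibody you injected is covering the outside. Now sort the CD11b+ Ly6G+ images into two Siglec-F bins and work out cells per nose.

For each bin, divide the treated mean by the mean of that day's infected controls given isotype plus secondary. Subtract from one, multiply by a hundred, and attach a confidence interval. Choose your thresholds first, and claim depletion of both populations only when both intervals clear them at every harvest.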